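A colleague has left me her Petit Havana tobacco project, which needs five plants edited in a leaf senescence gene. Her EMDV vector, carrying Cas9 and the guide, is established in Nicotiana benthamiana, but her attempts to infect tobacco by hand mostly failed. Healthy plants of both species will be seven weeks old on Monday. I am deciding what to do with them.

I will graft N. benthamiana onto tobacco rootstocks, allow seven days for healing, and inoculate the scions under containment. Although sink logic argues for tobacco on top, it gets about three times the editing at the bottom. The evidence is modest, and a few flipped grafts can check it.

Then I will sequence symptomatic rootstock leaves and halve their editing frequency to predict the share of edited regenerants, because infected cells apparently regenerate less readily. At 50% in leaves, five plants require about twenty regenerants, so I will raise thirty.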